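In supercritical fluid chromatography with electrospray mass spectrometry (SFC-ESI-MS), it is usual to start near 2% modifier to retain an early internal standard, trusting make-up flow to steady the spray. Yet on some columns, that standard gives erratic peak areas even with make-up flow and stable retention times. Expect a relative standard deviation (RSD) of about 15%. The likely reason is that the spray pulses while the mobile phase is mostly CO2.

This scatter occurs with caffeine on Torus Diol and 2-PIC columns, using a methanol-based modifier, positive ESI, a splitter interface, 1.0 mL/min column flow and 0.3 mL/min make-up. On BEH 2-EP, the usual 2% start gives precise areas. How far the problem extends to other compounds, interfaces or biological samples isn't established, so check any early standard.

For polar analytes that need about 14% modifier or more to elute, start at about 10% by default. This reduces the standard's area scatter and shortens the gradient without harming overall separation, though the evidence is anecdotal. During method development the change is cheap, so simply make it. If it would mean revalidating a method, run the following check first. The same check tells you whether the higher start is working.

1. Make six injections starting at 2% modifier and six starting at about 10%, recording both MS and inline UV signals.
2. Compare area RSDs in both detectors for the standard and a later analyte that absorbs UV. Scatter confined to the early peak's MS signal points to a problem at the MS end.
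3. Confirm that the higher start reduces this scatter and that your earliest analytes remain separated.

If your first analyte needs a different modifier level, check for early scatter at your current start. If it appears only in MS, first try starting a few percentage points below the level that analyte needs. This isn't established as a general rule, so repeat the comparison before adopting it.

If the check shows early scatter but your separation needs a low start, first try a standard that elutes among the analytes, isotope-labelled if the compound occurs in your samples. Its benefit here isn't established, so measure its precision too.

If the UV areas also scatter, or the higher start doesn't help, examine the diluent, injection volume, points per peak and integration. If 2% is already precise, keep it. If the higher start reduces early MS scatter and the separation holds, use the higher start.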